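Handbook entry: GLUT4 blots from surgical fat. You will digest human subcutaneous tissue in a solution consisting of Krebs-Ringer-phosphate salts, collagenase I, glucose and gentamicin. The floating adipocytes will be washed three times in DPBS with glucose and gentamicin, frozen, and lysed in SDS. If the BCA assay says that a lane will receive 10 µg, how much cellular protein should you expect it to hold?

1. Read the buffer ingredients. When adipocytes are isolated with bovine serum albumin (BSA), it can survive washing and count as sample, leaving normal-looking lanes underloaded. These buffers contain none, so no extra cleanup is needed.
2. Measure the lysate by BCA as usual, because there is no added albumin to inflate the reading. Expect about 10 µg of cellular protein per lane.
3. Load the calculated volume and image total protein just after transfer. That image reflects the cellular material on the membrane, so use it to normalize GLUT4.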